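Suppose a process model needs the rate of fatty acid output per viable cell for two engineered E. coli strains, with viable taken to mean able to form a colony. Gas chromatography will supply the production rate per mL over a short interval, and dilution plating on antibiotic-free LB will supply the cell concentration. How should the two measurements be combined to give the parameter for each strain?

A plate count accumulates as individual colonies become large enough to see. Let N be the colony-forming cells per mL, and let f(t) be the fraction of their colonies visible at time t. The dilution-corrected count is C(t) = N × f(t).

If R is the production rate per mL, the desired parameter is q = R/N. Using a count taken at time t instead gives R/C(t) = q/f(t). Thus, if only half the colonies were visible, the estimate would double.

Between strains A and B, the ratio of estimates is distorted by fB(t)/fA(t), which need not equal one. On plates kept at room temperature after one night at 37°C, some producers reportedly take about five days to finish, and a relative takes two nights. Nor does timing reveal N, since slow strains can have high or low viability.

The error disappears as f approaches one, which shows up as C(t) levelling off. So mark colonies after the warm night, keep the plates from drying on the bench, and recount on days two and five, going longer if needed. Enter R divided by each strain's levelled-off count into the model.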